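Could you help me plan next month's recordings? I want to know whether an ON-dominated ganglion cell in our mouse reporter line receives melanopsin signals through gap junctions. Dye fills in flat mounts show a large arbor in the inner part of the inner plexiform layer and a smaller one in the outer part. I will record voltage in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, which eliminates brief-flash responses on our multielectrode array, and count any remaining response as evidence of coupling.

That outer arbor lies where OFF bipolar cells terminate, so your cell may receive OFF input. Your mixture can leave that input partly working, probably because GluK1 kainate receptors escape full block. You could see a sustained hyperpolarization and an offset burst without any coupling, and a quiet array cannot exclude that voltage change.

Make 1 μM ACET, a GluK1 antagonist, part of your final condition. Record in plain medium, add L-AP4, then D-AP5 with DNQX, and finally ACET. Run time-matched cells without ACET to account for slow drug entry. In each solution, present 15-second steps covering about 11 to 13.5 log photons/cm²/s. Compare the bottom of the voltage trace in the closing five seconds with baseline, and assess offset firing on its own.

Pursue coupling if a slow, lingering, intensity-dependent depolarization survives ACET, using tracer fills and melanopsin staining. Support for the leak is narrow and other labs' experience is mixed, so use these paired recordings to learn whether your cell has it.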